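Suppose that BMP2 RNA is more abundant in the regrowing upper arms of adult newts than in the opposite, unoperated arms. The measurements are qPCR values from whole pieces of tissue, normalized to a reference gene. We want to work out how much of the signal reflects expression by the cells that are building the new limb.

Begin with what enters the tube. Newt erythrocytes have nuclei, express BMP2 and pile up in blastema vessels. The total signal is therefore T = E + R, where E comes from erythrocytes and R from everything else. T can rise with R constant, and an ordinary reference gene cannot separate them.

Let G be the tissue's adult globin signal, which tracks erythrocyte RNA. If k is the BMP2-to-globin ratio in purified erythrocytes, then E ≈ kG. Dividing by T gives the erythrocyte share:

E/T ≈ k / (T/G).

To obtain k, first confirm BMP2 in whole blood. Wash the cells on a 15 µm mesh, spin those retained through 30% Ficoll at 100 g for 20 minutes, and verify purity microscopically. Measure both transcripts in every sample, using linear quantities and controls without reverse transcriptase.

This estimate is unvalidated and assumes that circulating and local erythrocytes match, although maturity and wound proximity may alter expression. Reports of a blood contribution also vary between labs. Give most weight, therefore, to checking by in situ hybridization whether your BMP2-positive cells are erythrocytes inside vessels.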